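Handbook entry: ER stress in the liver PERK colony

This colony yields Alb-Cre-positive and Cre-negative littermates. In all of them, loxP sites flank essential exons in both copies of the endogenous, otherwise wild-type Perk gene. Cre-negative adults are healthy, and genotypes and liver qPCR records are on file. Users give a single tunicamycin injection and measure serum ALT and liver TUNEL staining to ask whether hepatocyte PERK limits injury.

1. Use Cre-negative littermates as the controls, because they make normal PERK from its own locus.

2. Keep the usual breeding scheme. Healthy Cre-negative mice become suspect when a transgene rescues a homozygous mutation, since it may supply too little protein to compete with the mutant form under stress. This colony has neither a rescuing transgene nor a competing mutant protein in its controls.

3. Confirm deletion, give both genotypes drug or vehicle with routine welfare monitoring, and collect at matched times. Extra drug-induced injury can then be attributed to PERK loss.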